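Can an accurate measurement miss a large effect? Consider lotilaner, an insecticide that blocks fly GABA receptor channels. On first arriving with a low concentration of GABA, it briefly boosts the current, possibly by occupying a different position before reaching its blocking site. Anyone recording only later pulses sees inhibition alone.

Or consider microscopic fibrin clots sent into a rat's brain circulation. They plug vessels at first, yet within a day they can all be gone, by a route still undetermined. A careful search at that point finds no clots.

No common mechanism is implied, but in both cases the event is over before the observer looks.

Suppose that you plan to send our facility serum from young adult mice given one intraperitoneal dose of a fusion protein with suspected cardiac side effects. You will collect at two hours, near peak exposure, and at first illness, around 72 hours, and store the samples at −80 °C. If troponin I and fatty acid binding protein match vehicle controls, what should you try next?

Before changing assays, look at the 70 hours that nobody observed. A marker surge could pass within them, like the extra current or the lodged clots, leaving your final sample to suggest an uninjured heart. One difference affects the fix: those events begin at once, whereas heart damage may take hours, so your two-hour sample may be too early.

Markers can be high while mice look fit and normal when they are sick, probably because the still-damaged heart has stopped leaking much. Experience varies between labs, with troponin back at baseline after 36 hours or plainly elevated at 48, so establish what your model does.

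Ordering routine histology will not settle the matter, since it can miss this injury. Repeat the same dose and collect at about 24 and 48 hours, and ideally at 6–8 hours too. Bleed time-matched controls identically, avoid cardiac puncture, and save some heart in glutaraldehyde for electron microscopy.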